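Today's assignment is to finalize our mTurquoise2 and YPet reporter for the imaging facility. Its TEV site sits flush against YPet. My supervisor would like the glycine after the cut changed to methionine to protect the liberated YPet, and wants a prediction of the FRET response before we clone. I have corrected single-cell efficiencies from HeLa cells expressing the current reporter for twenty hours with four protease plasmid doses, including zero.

My instinct is to predict no change, since TEV accepts methionine in a tube. But that assumes the reaction finishes with time to spare, and beside folded YPet, most sites might still be intact at twenty hours.

I can check by dividing each efficiency by the zero-dose mean to get R. If R is still falling at the top dose and cells disagree widely, any slowdown will show. First-order kinetics predicts R^f for the mutant, with the relative rate f very roughly 0.1. That factor is thinly supported, but if half remains now, I should expect over ninety percent of control FRET. We would have almost no response.

I'll propose keeping glycine and putting a charged, FLAG-based spacer of around ten residues before YPet. It could deliver nearly total cleavage along with the protection my supervisor wants. I'll test the designs side by side below protease saturation, and hand one over when a modest dose leaves R tightly clustered near zero with a calibrated donor-to-acceptor ratio around one.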